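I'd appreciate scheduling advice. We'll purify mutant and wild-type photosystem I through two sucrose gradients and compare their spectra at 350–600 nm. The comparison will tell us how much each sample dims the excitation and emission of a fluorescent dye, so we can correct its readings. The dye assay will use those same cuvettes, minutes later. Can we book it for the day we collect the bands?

Sample ageing would be most people's concern, but your measurements are only minutes apart.

Your spectra do combine the complex with anything accompanying it, which often leads to false claims of ownership. In microscopy, a protein on one membrane pit can be credited to the pit next door. With photosystem I, loose carotenoid can remain unequally after two gradients and masquerade as an altered integral pigment at 350–520 nm.

That error requires a claim about where the pigment sits, and you make none. Loose carotenoid may well be present, but it dims your light too, so it belongs in the correction.

Book the same day. Keep the samples dilute and read each absorbance at the excitation and emission wavelengths. For a standard 1 cm cuvette, average those two values and multiply the fluorescence by ten raised to that average.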